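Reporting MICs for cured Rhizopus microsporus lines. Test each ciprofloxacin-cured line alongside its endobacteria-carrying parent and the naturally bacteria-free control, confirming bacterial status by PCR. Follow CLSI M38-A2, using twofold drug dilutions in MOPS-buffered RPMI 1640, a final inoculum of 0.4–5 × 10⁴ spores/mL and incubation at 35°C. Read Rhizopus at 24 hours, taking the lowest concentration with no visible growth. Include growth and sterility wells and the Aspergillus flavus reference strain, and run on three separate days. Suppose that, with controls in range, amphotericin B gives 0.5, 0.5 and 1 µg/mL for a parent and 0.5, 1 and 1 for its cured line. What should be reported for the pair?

Report no meaningful difference in amphotericin B susceptibility between the parent and its cured line. Give the median MIC as 0.5 µg/mL for the parent and 1 µg/mL for the cured line, with a range of 0.5–1 µg/mL for both, and list the three daily values, the PCR status and the acceptable control results.

Broth microdilution normally varies by one twofold dilution between runs. Here the ranges are identical, and the medians differ because of a single reading, so this should not be described as a twofold rise after curing.

A very heavy inoculum could mask a difference by letting both lines grow through the drug series. However, this is the standard density, both lines receive it, and their endpoints fall at ordinary concentrations with room to move either way. A substantial shift would have been visible.

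Suitable wording is: "Amphotericin B MICs for the parent and cured line agreed within one dilution in three independent tests, with no detectable effect of removing the endobacteria."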